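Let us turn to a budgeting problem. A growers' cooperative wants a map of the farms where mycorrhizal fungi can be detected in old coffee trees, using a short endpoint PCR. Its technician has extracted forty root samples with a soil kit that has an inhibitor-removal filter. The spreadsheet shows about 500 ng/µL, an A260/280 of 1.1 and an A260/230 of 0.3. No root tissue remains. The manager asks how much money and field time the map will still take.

Budget for PCR on the existing tubes, and test a few before booking any new collecting. Those ratios tempt you to start again, but root compounds can absorb ultraviolet light without stopping diluted reactions, and this multicopy target needs little DNA. Divide the reading by 20, here giving a 25-fold dilution, and use 2 µL per 25 µL reaction. Although that reading is probably inflated, expect a band from well-colonised roots. The evidence is thin, so check for yourselves. Correctly sized bands beside a blank no-template control mean the map can proceed.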